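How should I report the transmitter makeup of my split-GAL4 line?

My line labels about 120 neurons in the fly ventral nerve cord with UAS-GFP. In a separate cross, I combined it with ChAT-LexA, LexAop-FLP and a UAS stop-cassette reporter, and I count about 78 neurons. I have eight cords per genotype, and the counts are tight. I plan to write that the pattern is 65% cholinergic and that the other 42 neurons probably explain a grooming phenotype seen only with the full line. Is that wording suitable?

Accepted answer: Neither figure is justified yet. Both assume that the 78 cells are among the 120, but you counted them in different genotypes with different reporters. A flip-out intersection can apparently label many cells outside the counted parent pattern, enough for the supposed transmitter subsets to total nearly twice the parent. Such cells inflate your percentage and shrink your remainder, however tight the counts.

The evidence is limited and the cause is unsettled, with insertion site and leak among the possibilities. There is no correction factor, so check your own line.

1. Count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions. One intersection being smaller than the parent does not place it inside.
2. Add the three intersection counts. An excess beyond counting error means overlap, outside cells or both. A match is inconclusive, because missed cells can cancel extra ones.
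3. Stain for GABA in the GABAergic intersection to assess purity, and in the other two to assess overlap. If exclusive classes still outnumber the parent, suspect outside cells. Multiplying by purity says nothing about membership in the parent.
4. Compare positions, projections and brightness between genotypes, and look for leak in controls lacking FLP or one hemidriver.
5. Most importantly, measure composition in the parent genotype itself. For each cord, divide the cells positive for both GFP and the transmitter marker by all GFP cells. GABA antibody works for this, but ChAT and VGlut antibodies label cell bodies poorly, so consider in situ hybridisation for those.

Until then, give each count with its genotype, spread and sample size, and drop both "65%" and "the other 42". Call the population "the ChAT-LexA intersection", and acknowledge that cells outside the parent pattern could influence how those flies groom.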